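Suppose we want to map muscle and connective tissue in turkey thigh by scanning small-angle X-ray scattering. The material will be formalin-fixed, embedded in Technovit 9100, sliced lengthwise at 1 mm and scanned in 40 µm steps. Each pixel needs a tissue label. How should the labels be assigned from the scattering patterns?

Any labelling rule assumes that certain signatures outlast preparation, yet even fixed material can change in later baths. Fixed cell nuclei, for example, shrink when plunged into acid, for unknown reasons. Here the later bath is resin, and a rule built on native peaks could leave both tissues unrecognised.

Limited bovine evidence shows that Technovit 9100 can eliminate collagen peaks while leaving both myofilament peaks at roughly 1.4 times their native q. This is unexplained, and follows neither from toughness nor from the response to ethanol alone. Turkey needs its own check.

Scan unprocessed, pre-embedding and embedded pieces. Divide the unprocessed muscle positions by 0.7, refine on summed equatorial sectors, and fit two Gaussians plus background per pixel with generous bounds. Label muscle where the positions have a ratio near √3. Label connective tissue by collagen peaks only if summed meridional profiles show them; otherwise map it in tissue kept in formalin alone.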